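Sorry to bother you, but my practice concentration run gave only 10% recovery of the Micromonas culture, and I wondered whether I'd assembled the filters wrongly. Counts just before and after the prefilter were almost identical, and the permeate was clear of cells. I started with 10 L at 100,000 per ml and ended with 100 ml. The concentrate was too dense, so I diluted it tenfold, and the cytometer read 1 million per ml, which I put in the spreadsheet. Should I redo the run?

There's no need to redo it, as your recovery looks to be about 100%. The spreadsheet seems to be missing the tenfold dilution.

You started with 10,000 ml at 100,000 cells per ml, which is 1 billion cells. The diluted sample read 1 million per ml, so the concentrate held 10 million per ml, and 100 ml of that is also 1 billion cells. Using the diluted reading directly gives exactly your 10%.

The matching prefilter counts and clear permeate also indicate that you assembled the filters correctly. Add separate spreadsheet columns for the raw reading and dilution factor so that the correction happens automatically, and carry on with the same setup.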